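If you study toxic proteins, you'd assume that a fluorescent tag alone makes a harmless control. But cells with poor protein quality control can die from expressing even that, probably through general stress. Divide by their survival, and a vulnerable line looks healthy. Whatever harm the denominator shares vanishes from the ratio.

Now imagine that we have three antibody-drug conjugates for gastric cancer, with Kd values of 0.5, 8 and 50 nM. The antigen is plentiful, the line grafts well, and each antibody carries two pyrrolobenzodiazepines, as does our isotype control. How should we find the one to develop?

What would our denominator be? The isotype conjugate, and like the tag, it kills. Say it kills half the cells at 1 nM. Occupancy is roughly concentration divided by concentration plus Kd, so our tightest binder fills two thirds of its sites there, and our weakest fills two percent. That is probably why a moderate, fast-dissociating binder can show no selectivity in a dish.

Now here is something the arithmetic can't tell you. That same conjugate can be the best in animals, where tight binders tend to stick near vessels and clear faster. So advance all three, provided they internalize and bind specifically once conjugated. Give mice equimolar doses, keep an isotype arm, and come down in threefold steps, because high doses hide differences. Track circulating antibody for at least three weeks, wait six or seven for regrowth, and take the tolerable conjugate whose effect lasts.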